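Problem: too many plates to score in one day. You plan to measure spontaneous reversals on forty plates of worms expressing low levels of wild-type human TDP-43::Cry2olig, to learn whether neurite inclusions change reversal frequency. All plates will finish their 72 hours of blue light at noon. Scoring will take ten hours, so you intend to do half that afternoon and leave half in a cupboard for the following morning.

These inclusions last through six hours of darkness but dwindle to nothing at around twelve, despite looking immobile in a minute-long photobleaching test. Your morning plates may therefore lack them, and pooling the two halves could misrepresent their effect.

Split the plates into two batches of twenty, and stagger induction so that each batch completes its 72 hours as its own session starts. Five hours of scoring then fits inside the six-hour limit. Give both sessions unilluminated fusion controls and illuminated Cry2olig-only controls, because either construct can impair locomotion.

Other labs' results are not uniform, so validate the limit locally. With one set of imaging settings, count inclusions over a defined length of undamaged neurite at 0, 5, 6, 12 and 24 hours, alongside equally old siblings never exposed to light. Take different worms for each point, as blue excitation can restart clustering. This reveals when inclusions go, though not how.

If counts hold through five hours, run the two batches. If they slip earlier, use smaller batches that finish before the decline.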